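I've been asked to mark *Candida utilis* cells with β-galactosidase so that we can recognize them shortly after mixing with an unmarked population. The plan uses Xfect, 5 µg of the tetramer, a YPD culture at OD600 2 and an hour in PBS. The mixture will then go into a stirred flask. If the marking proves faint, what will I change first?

I notice that I'm already picturing a big object stuck at a fine mesh. That picture is only a guess about where delivery stalls, and acting on it can sacrifice something useful for no gain. Taking off the yeast wall would leave my marked cells liable to burst in the flask, so I'd undercount them.

Nor should I expect them to be brighter. Xfect gives similar β-galactosidase activity in this yeast with or without its wall, for reasons still unknown. The things to change are the PBS and the age of the culture, which together can more than double the activity.

I'll keep the cells intact, dilute them into fresh YPD and collect them in early log phase, under OD600 1. After washing, I'll suspend them at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, with no added salt. The dose and hour stay the same, followed by a PBS wash and 30 minutes' recovery in YPD at 30°C.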